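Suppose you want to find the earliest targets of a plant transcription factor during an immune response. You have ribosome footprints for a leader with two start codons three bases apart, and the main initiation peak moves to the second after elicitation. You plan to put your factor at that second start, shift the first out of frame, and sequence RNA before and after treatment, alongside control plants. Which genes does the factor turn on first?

A dominant peak at the first start does not mean that every ribosome begins there. Some scan on, even at rest, and a frameshift does nothing to catch them. Your plants could be making the factor from germination, so its targets would already be active at time zero.

Before sequencing anything, therefore, make two more changes together. Give the first start a strong Kozak context, adenine-rich with a purine at minus three, and add about fifteen nucleotides between the starts. Either change by itself can leave a leak. With three native bases and one for the frameshift, you have nineteen. Keep the whole leader, and allow no extra start or decoy-frame stop before the factor.

Will it still switch on? It can, despite the stronger start and the missing native coding region. But we know that for just one leader, so compare the single and combined changes by immunoblot, with and without elicitor. Once the protein appears only after treatment, with its mRNA unchanged, your time course can tell you which genes respond first.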